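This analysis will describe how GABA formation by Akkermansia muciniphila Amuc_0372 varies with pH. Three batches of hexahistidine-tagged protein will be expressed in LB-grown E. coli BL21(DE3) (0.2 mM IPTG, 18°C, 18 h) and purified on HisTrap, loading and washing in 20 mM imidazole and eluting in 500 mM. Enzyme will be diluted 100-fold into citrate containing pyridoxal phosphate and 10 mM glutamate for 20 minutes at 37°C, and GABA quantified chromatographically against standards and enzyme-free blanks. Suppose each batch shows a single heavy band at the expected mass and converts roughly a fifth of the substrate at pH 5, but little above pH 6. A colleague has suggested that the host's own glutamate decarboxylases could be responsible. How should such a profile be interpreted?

The enzyme-free blank lacks everything in the eluate, so subtracting it cannot remove activity from host proteins. The colleague's suggestion therefore deserves a calculation. E. coli GadA and GadB can accumulate in stationary phase, use pyridoxal phosphate and lose activity near pH 6. At about 53 kDa, they could also hide beneath a recombinant decarboxylase band, and they would recur in all three batches.

Converting a fifth of 10 mM glutamate in 20 minutes requires 0.1 µmol per minute per mL, or 10 units per mL before dilution. Taking roughly 50 to 100 units per mg for host enzyme at pH 5, the eluate would need 0.1 to 0.2 mg/mL of it. That is several percent or more of a typical preparation containing a few mg/mL. Untagged GadA and GadB are not characteristic nickel-binding contaminants, and loading and washing in 20 mM imidazole, with abundant tagged protein competing for the resin, should leave far less. Trace carryover could explain faint activity after a long incubation, but is unlikely to explain this much.

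The reactions also differ from the blanks and standards in containing about 5 mM imidazole, and decarboxylation consumes about 2 mM protons. The resulting pH shift would not cancel across the series, because citrate buffers poorly above about pH 6.5. At a usual 50 to 100 mM citrate, however, it should be roughly a tenth or two of a unit between pH 5 and 6, too little to create the decline. Measuring pH in the complete mixtures accounts for it.

The profile is best interpreted as Amuc_0372's own activity, that of an acid-active glutamate decarboxylase with little turnover above pH 6 under these conditions. Locating the optimum requires points below pH 5. An empty-vector purification would answer the colleague directly and should show negligible activity, but the interpretation is reasonable as it stands.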